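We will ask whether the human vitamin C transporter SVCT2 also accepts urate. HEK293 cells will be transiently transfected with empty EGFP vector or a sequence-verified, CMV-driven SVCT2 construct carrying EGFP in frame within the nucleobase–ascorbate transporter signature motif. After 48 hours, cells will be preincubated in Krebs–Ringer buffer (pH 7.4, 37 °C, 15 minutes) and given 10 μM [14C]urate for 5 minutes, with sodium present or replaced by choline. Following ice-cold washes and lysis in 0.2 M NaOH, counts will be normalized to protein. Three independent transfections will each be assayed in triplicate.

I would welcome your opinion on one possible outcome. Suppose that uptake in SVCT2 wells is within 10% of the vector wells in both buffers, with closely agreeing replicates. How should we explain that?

The obvious reading is that SVCT2 does not carry urate, since expressing it adds no uptake and removing sodium reveals no hidden component. That inference requires working transporter at the cell surface, and the position of the EGFP makes this very unlikely.

Transporters often tolerate EGFP on a cytoplasmic terminus. Here, however, a domain of about 240 residues interrupts the conserved signature motif, which helps form the substrate-binding site in the membrane-embedded core. The insertion will almost certainly disrupt that site, and may also leave the protein misfolded in the endoplasmic reticulum. Sequence verification shows only that the intended construct was made, and even green cells would not demonstrate transport. Both sets of wells would therefore show endogenous HEK293 uptake, with closely agreeing replicates, whether or not native SVCT2 accepts urate.

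The experiment needs untagged or terminally tagged SVCT2, with sodium-dependent [14C]ascorbate uptake as a positive control. Once ascorbate uptake clearly exceeds that of vector cells, test urate at 10 μM and at higher concentrations. Including the present construct in the ascorbate assay would show directly whether it retains any function.

As designed, the result is best explained by a transporter inactivated by its tag, and it leaves open whether SVCT2 carries urate.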